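A hasty reader, seeing a protein retrieve RNA through washes with the detergent Empigen, concludes that it must touch the RNA, since nothing indirect could survive. But the exon junction complex clamps around spliced RNA and withstands the detergent, so even an indirectly bound subunit retrieves it. More generally, a treatment that abolishes most things may spare the particular feature being assayed.

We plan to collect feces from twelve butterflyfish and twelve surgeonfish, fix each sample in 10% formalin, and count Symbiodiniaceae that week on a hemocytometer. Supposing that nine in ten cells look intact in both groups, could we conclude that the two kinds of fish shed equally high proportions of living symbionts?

Here a stand-in for life is being read from material whose processing seems to forbid anything better. Such prohibitions are often untested, and the real signal may have come through. The fixative takes the detergent's place, and the contrast between living and dead cells takes that of the bound complex, although no comparable mechanism is known. Since dead cells can keep their shape, nine in ten is probably too high, and the apparent tie could hide a real difference between the fish.

The same tubes can address the question. Reportedly, symbionts that were alive on entering 10% formalin stay golden-brown in trypan blue, and those already dead turn blue. Homogenize for five seconds, filter through 120 and 20 µm mesh, and stain at 0.16% for five minutes. Support is limited, so check that identically fixed healthy and heat-killed cells separate. If they do, calculate brown/(brown + blue) for each fish and compare the groups on that.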